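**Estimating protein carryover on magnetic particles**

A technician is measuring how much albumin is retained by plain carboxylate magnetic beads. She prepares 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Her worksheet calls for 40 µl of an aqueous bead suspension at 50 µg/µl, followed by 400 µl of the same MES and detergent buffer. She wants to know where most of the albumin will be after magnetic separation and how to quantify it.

The 400 µl addition is buffer, so the mixture remains aqueous throughout. The ordinary prediction therefore holds, and most of the albumin should stay in the supernatant. Detergent keeps it dissolved, and its negative SDS coat discourages contact with the negative beads.

Reasoning from solubility and charge becomes misleading when ethanol makes up about half or more of the mixture, as in SP3 cleanup. Under those conditions, roughly nine tenths or more of the protein is captured even from this pH 6.0 buffer, probably because the solvent aggregates denatured protein onto the beads. Nothing on this worksheet supplies that driving force, so a routine adsorption measurement is appropriate.

1. Set up the sample alongside a control in which 40 µl of water replaces the beads. Include a blank containing beads and buffer without albumin.
2. Mix each tube for five minutes, add the 400 µl of buffer, and shake for five minutes more.
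3. Leave the tubes against a magnet for two minutes, or until clear, and move the liquid to fresh tubes.
4. Measure protein with a detergent-compatible assay, using albumin standards in the same buffer. Complete recovery corresponds to 200 µg in 640 µl, or about 0.31 µg/µl, so the standards should extend beyond that value.
5. Subtract the blank, multiply the concentration by 640 µl, and divide by 200 µg to obtain the fraction still dissolved.
6. Subtract this fraction from the corresponding value for the bead-free control to estimate retention by the beads. The control accounts for protein lost to tubes and tips.

A small difference between two large readings is imprecise, and background adsorption varies among bead products. If trace carryover matters, rinse the beads with buffer, heat them in gel loading buffer, and run the released material beside known amounts of albumin. A supernatant containing nearly all the input is the expected result here and gives no reason to change the pH or replace the beads.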